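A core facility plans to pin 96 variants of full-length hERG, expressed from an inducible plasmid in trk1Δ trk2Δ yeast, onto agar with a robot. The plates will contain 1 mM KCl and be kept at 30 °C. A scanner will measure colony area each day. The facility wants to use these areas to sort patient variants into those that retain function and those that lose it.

**1. What would a quick run on these plates get wrong?**

It could label working channels as defective. In liquid culture, unmutated hERG rescues this knockout at 5 and 10 mM KCl, but not below 2 mM, so it looks inactive at 1 mM. The evidence is limited to one strain, and results vary among laboratories. Nor are those concentrations established for agar or warmer incubation, so the facility must find its own.

**2. How should it choose the concentration?**

It should compare unmutated hERG with empty vector, in replicate, using its own strain and medium. First, pregrow both with 100 mM KCl and wash them thoroughly in pure water to remove leftover potassium. Next, prepare inducing medium buffered to pH 6.0 with 0, 0.1, 1, 2, 5, 10, 15, 20, 25, 30, 35 and 100 mM KCl.

The liquid procedure starts at an OD450 of 0.05 and runs for four to five days at room temperature. Here, pin equal inocula and follow growth on the agar and at the temperature intended for the screen.

Check that both grow similarly at 100 mM, which shows only general health. Then choose the largest reproducible growth difference at which empty vector stays flat. Go higher if neither grows, and lower if both do. Yeast with intact transporters cannot validate the choice, because contaminating potassium is enough for it.

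**3. When can variants be scored?**

Growth alone doesn't prove conduction, since an overexpressed membrane protein might increase uptake by other routes. A nonconducting mutant, with expression and surface delivery comparable to unmutated hERG, must therefore fail to rescue at the chosen concentration. Alleles of known function must also sort correctly.

If those checks pass, score variants there against unmutated hERG, empty vector and the nonconducting mutant. If unmutated hERG never separates from both negative controls, check expression and move to another functional assay.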